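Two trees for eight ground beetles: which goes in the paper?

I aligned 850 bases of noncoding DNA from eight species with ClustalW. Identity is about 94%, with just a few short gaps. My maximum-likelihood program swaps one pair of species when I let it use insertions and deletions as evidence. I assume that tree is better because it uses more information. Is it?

For branching order, default to treating gaps as missing, and report that pair as uncertain. ClustalW merges unrelated bases into shared columns, and an indel model explains them with false histories. Even at 94% identity, this can turn its advantage into a slight loss. Its relative branch lengths may still be better, so judge those separately. The evidence for the small topological edge is thin. To check, simulate similar families, remove the gaps, realign with your settings, and see which treatment recovers more true trees from the realigned data.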